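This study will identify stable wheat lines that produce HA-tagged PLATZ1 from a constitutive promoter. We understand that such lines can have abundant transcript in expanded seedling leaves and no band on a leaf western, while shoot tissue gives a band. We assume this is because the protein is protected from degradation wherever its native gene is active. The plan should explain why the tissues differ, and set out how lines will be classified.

Expanded leaves do make tagged PLATZ1, and the proteasome helps hold it below detection, so inhibiting the proteasome in leaf cells brings out a band. Apices with their nodes and young stems give a band without treatment. Protection in those tissues is a plausible reading, but greater synthesis would produce the same blot, and rescue in leaf cells does not distinguish the two. We will therefore report tissue differences as differences in accumulation.

The pilot comes first, as it determines the sample for every later call. From one transcript-positive line, we will collect expanded leaves and shoot apices with their unelongated nodes at the four-leaf stage, Waddington 3. Stems just beginning to elongate are an acceptable alternative. Equal total protein will be loaded beside matching nontransgenic tissues and an HA-positive control. A tissue qualifies if it shows a clear 32 kDa band that its nontransgenic counterpart lacks.

Where leaves contain transcript but give no band, we will isolate leaf protoplasts from the stable line and divide them between 50 µM MG132 and DMSO alone. Protein will be extracted at zero, two and four hours. For a producing line, we expect a band at two hours with inhibitor only, growing stronger by four. This will count as evidence that the line makes protein.

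Transient expression will not be used to justify leaf sampling. Transfected leaf protoplasts show a strong band without inhibitor even when the same construct is undetectable in expanded leaves of stable plants.

All lines will then be sampled at a single stage in a qualifying tissue, with leaves preferred only if they qualify. Any untagged version or younger leaf sample added later will receive its own pilot, since it could accumulate differently.

A line will be classed as producing if it gives a specific band in the screening tissue or after MG132. No transcript-rich line will be dropped, and no construct rebuilt, before both tests are complete.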